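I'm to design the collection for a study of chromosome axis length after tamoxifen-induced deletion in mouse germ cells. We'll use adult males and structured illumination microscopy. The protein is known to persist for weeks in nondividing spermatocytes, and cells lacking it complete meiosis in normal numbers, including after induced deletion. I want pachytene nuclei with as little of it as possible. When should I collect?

My instinct is to wait several weeks, but a long delay after a trigger can let an early effect vanish. With an essential, rapidly lost protein, deficient spermatocytes can appear and die within days, so a late harvest mostly finds cells that escaped deletion.

That requires the deficient cells to disappear, and mine survive. Their protein is also stable, so an early harvest would give me cells that still contain it. Dilution through spermatogonial divisions is what I need, and waiting costs me no population. I'll collect once, about six weeks after the last injection, when pachytene cells descend from deleted precursors. I'll include tamoxifen-treated controls, co-stain for the protein as usual, and measure axes in negative nuclei.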